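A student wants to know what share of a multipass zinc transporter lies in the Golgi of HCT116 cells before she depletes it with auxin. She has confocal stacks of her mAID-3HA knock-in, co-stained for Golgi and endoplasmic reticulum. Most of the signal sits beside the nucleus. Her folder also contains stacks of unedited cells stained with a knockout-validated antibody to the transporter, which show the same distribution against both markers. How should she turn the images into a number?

Start from what a pixel records. Within the detector's linear range, its intensity is approximately I = b + kN, where b is background, N is the amount of labeled protein and k is the staining and detection efficiency. If k is similar across the cell, it cancels in a ratio:

Golgi share = sum of (I − b) inside the Golgi mask / sum of (I − b) over the cell.

With anti-HA, N counts fusion molecules. The ratio therefore describes the native transporter only if both distribute alike. That can fail when a degron holds a membrane protein in early secretory compartments, even in healthy cells. With nothing else to go on, she would need a separate small-epitope knock-in to assign location.

Here, the antibody images supply that missing link directly. Untagged transporter shows the same distribution, so the tag did not create the Golgi signal, and one line suffices.

She should draw masks from the marker channel, calculate the ratio for each cell in unsaturated stacks, summarize it across independent cultures and proceed with auxin.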